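What does agreement among repeats prove? In tests for weak gene flow, several trios of species can all support an exchange that vanishes when more species are included. The reason is unsettled, but may involve poorly estimated population sizes.

In dating a lineage from one distant fossil, resampling the sequence alignment can give a tight interval, while reprocessing the sequences moves the age far outside it. Both checks leave an influential choice untouched.

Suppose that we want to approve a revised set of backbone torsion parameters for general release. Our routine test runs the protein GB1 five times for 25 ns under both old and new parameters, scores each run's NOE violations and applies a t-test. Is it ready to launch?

Here the untouched choices are the protein, corresponding to the restricted species set, and the scoring, corresponding to the alignment. Variation between proteins can exceed the force-field effect, so the test could approve a revision that helps only GB1. Reanalysis cannot supply the missing proteins, so the plan needs more simulations.

Use dozens of proteins, each at least in triplicate. NOEs describe an ensemble, and separate scoring inflates violations when runs explore different conformations, so pool replicates first. Examine the worst violations for a misassigned residue, applying justified corrections to both parameter sets. Measure J-couplings, hydrogen bonds and surface areas too, as one may improve at another's expense. Judge each with a mixed-effects model that treats parameter set as fixed and protein as random.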